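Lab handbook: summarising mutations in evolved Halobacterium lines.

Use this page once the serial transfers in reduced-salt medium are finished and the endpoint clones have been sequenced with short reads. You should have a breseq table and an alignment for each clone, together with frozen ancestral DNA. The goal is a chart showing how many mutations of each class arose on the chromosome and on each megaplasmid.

1. Flag 1→2 duplications of about 8–11 bp, because breseq can report a whole insertion sequence as just its duplicated target.
2. Count these provisionally as kilobase-scale insertions, or you will inflate small indels. Changes within existing repeats usually reflect slippage.
3. Check clipped reads and mates for opposite element ends, because true tandem duplications also occur.
4. Run flanking, long-extension PCR on representatives beside the ancestor, since elements typically add 0.5–2 kb.
5. Chart confirmed and inferred insertions separately, because the reliability of length alone is unknown.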